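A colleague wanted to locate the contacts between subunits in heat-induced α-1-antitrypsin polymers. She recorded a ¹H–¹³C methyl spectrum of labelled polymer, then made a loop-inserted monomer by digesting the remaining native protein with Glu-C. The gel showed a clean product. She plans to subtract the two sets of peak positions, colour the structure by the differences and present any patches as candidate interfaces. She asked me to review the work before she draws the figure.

The reference should be remade with chymotrypsin before any patch is interpreted. Glu-C cuts the reactive loop at P5–P4, so the strand entering sheet A lacks four residues. That alone moves methyl peaks in two clusters near the base of the sheet by up to about 0.3 ppm, which would look convincingly like an interface. A clean gel, high thermal stability or a similar crystal structure cannot exclude this.

Chymotrypsin cuts at P1–P1′ and gives the full-length strand. Much of the antitrypsin will be lost as covalent complex, but enough free cleaved protein can be recovered for a two-dimensional spectrum. I recommend the following procedure.

1. Pilot the digest, since protease activity varies, and budget for a low yield.
2. Mix bovine chymotrypsin and fresh native antitrypsin at about 1:1.5 by moles, with antitrypsin in excess. Incubate overnight at 37 °C.
3. Quench with an inhibitor cocktail covering serine proteases.
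4. Run anion exchange in 20 mM Tris, pH 8.0, with a 0–1 M NaCl gradient. Pool cleaved fractions that lack complex and intact monomer on SDS-PAGE, and confirm the cut by mass spectrometry.
5. Record reference and polymer in the same buffer at the same temperature. Both tolerate 328 K, which sharpens polymer signals.
6. Use the plentiful Glu-C product for assignment, which is feasible near 321 K without deuteration. Transfer peaks within 0.05 ppm in ¹H first, accepting larger moves only where they make structural sense.
7. Calculate Δδ = √[ΔδH² + (ΔδC/4)²] against each reference and map both sets. Patches that disappear with the chymotrypsin product reflect strand length.

She should expect an almost perfect overlay with the new reference, particularly if her polymers are small and mostly circular, where the evidence is strongest. That would establish the subunit's conformation while constraining the linkage only indirectly.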